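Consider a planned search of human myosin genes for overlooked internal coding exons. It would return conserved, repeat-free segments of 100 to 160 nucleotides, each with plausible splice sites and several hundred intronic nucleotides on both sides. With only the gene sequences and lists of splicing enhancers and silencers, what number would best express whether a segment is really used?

Such searches collect both real exons and unused lookalikes, called pseudo-exons. Let De be the fraction of a segment covered by motifs, and Di the fraction in its flanks.

In human coding genes, real exons average lower silencer De than pseudo-exons but higher silencer Di. Enhancers run the other way. De alone captures one difference, whereas De − Di makes both add up. Dividing by the larger coverage confines the result between −1 and +1:

S = (De − Di) / max(De, Di), with S = 0 if both are zero.

This reasoning holds whether or not the splicing machinery itself senses the contrast.

Measure De on the sense strand after removing 3 nucleotides from each end. For Di, step past 20 nucleotides upstream and 6 downstream, then pool the next 100 on each side. Use the combined hexamer lists, ESScomb for silencers and ESEcomb for enhancers.

Balanced accuracy for human coding exons reaches about 70%, with silencers improving most, by roughly ten points. Pursue segments with silencer S below −0.216 or enhancer S above +0.136.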